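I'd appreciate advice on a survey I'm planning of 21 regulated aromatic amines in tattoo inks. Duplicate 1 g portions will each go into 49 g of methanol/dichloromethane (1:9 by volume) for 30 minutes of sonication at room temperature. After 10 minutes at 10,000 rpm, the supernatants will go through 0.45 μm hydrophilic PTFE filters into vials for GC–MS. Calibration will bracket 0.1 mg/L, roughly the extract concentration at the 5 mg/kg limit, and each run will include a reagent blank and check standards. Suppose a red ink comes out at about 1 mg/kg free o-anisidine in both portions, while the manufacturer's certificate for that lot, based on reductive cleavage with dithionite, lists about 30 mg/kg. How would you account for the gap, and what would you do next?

Let's draw two pools of o-anisidine. One is already free in the ink, and the other is covalently built into the colourant. Our room-temperature solvent extraction measures the first. The dithionite method comes from testing azo dyes in textiles and leather, and deliberately breaks the colourant apart, so it reports free amine plus whatever the treatment releases. Some red azo pigments contain o-anisidine-derived units, which can be released by reduction or accompanying amide hydrolysis.

That method relies on the dye being accessible to an aqueous reductant. Tattoo pigments are poorly soluble crystals, so conversion is often incomplete. But we need very little: if the ink is roughly 10% pigment, 30 mg/kg is only about 0.03% of the pigment's mass. The certificate's figure is therefore plausible, and may be well below the total bound amount.

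Could we instead be losing free amine on the filter or pigment? To turn 30 into 1, we would have to lose about 97%. o-Anisidine is a small, weak base that dissolves readily in this solvent, PTFE binds little under these conditions, and centrifugation removes most pigment before filtration. Our solvent standards would miss a modest loss, but a thirtyfold one is unlikely.

So we would attribute the gap to free versus chemically releasable amine, and both results can be right. Next, we would confirm the pigment identity and method with the manufacturer, then analyse the same lot with and without dithionite, expecting a substantial rise with the cleavage procedure. An ink spike before extraction would document recovery, and we should check that calibration extends down to our extract level of roughly 0.02 mg/L. We would report about 1 mg/kg as free o-anisidine, below 5 mg/kg on that basis, and list the cleavage result separately, since the free value does not settle any requirement covering releasable amines.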